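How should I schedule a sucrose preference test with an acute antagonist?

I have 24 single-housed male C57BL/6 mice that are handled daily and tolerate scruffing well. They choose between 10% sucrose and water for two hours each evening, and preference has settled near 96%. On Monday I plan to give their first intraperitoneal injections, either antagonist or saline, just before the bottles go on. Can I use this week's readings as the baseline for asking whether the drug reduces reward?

Best answer: Comparing against an uninjected baseline is common, but it confounds the drug with the injection. Even in well-handled mice, an unfamiliar saline injection can add roughly half a milliliter of water drinking while sucrose intake barely moves. Since preference is 100 × sucrose / (sucrose + water), that can cost around twenty points, mimicking anhedonia or hiding your drug's effect.

Postpone dosing by about two weeks. Take each fluid's normal range from three or four uninjected sessions, subtracting empty-cage drip. Then inject saline immediately before the session every day until drug day. Avoid alternate days, because the response can persist on that schedule.

Let water intake on injected days tell you when to start. Three consecutive sessions with water and preference in their uninjected ranges is a sensible, though unvalidated, criterion. Those sessions become your baseline. Keep the saline group on drug day, and analyze both volumes before the ratio.

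The evidence for this is limited, so use your first saline sessions to see how strongly your mice respond.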